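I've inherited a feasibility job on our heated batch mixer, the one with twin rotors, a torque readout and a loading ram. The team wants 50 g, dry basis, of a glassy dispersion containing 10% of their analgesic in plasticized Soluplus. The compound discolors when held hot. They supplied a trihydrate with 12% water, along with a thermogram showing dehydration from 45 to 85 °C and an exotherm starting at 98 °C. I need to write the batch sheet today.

What matters most is when the drug goes in. An exotherm after water loss suggests that the lattice collapses into disorder and then rebuilds. The disordered material should dissolve more readily, but only if fluid polymer is already around it. Charging everything cold and heating the bowl could let it recrystallize among unmelted granules.

On an extruder I would melt the carrier upstream, cool it, and feed the hydrate just ahead of an intensive kneading block. Here I can follow the same order in time.

1. I'll repeat the calorimetry on this jar, since lots with similar diffraction patterns can dehydrate differently. The powder stays sealed and fully hydrated to avoid anhydrous seeds.

2. I'll choose a plasticizer level giving about 1,000–10,000 Pa·s at 70 °C and check that the torque is acceptable. I won't budget for any softening from the drug's water.

3. I'll knead 45 g of polymer and plasticizer alone, starting near 140 °C, until uniformly molten.

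4. I'll cool until the melt itself reads about 70 °C with the rotors turning. Shear makes it hotter than the wall.

5. The hydrate charge is dry batch mass × drug fraction / (1 − water fraction), so I'll weigh 50 × 0.10 / 0.88 = 5.68 g.

6. I'll ram it in under vigorous kneading, because powder left sitting on the melt can recrystallize even at low temperature. I'll sample after a minute and at intervals afterward, keeping well below 98 °C.

7. I'll make a matching batch with 5 g of anhydrous drug and inspect both under polarized light, which reveals traces that diffraction misses.

If I see crystals, I'll try stronger initial mixing or less drug before more heat. The evidence comes from extruding one drug in one matrix, so my control has to show whether the benefit carries over. Moisture, dissolution and shelf stability will need separate checks.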